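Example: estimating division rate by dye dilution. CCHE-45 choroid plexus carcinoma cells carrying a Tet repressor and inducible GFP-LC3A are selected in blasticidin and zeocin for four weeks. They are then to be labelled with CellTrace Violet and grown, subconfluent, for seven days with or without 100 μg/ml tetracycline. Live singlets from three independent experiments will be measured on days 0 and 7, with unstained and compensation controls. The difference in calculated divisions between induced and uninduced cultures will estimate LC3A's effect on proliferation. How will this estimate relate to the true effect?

The estimate will probably make LC3A look more growth-inhibitory than it is, and could show slowing even if LC3A has no effect.

The cause is the tetracycline dose. Tet repressor systems are normally induced with about 0.1 to 1 μg/ml, so 100 μg/ml is at least a hundred times what is needed. At that concentration, roughly 200 μM, tetracycline inhibits mitochondrial ribosomes, which resemble its bacterial target. Seven days is ample time for respiratory complexes to become depleted and for division to slow.

Only the induced cultures receive the drug, so its effect does not cancel. Those cells will retain more CellTrace Violet, and the number of divisions, calculated as log2 of day 0 fluorescence over day 7 fluorescence after background subtraction, will be lower. The difference therefore combines the effects of GFP-LC3A and the antibiotic. Gating on live cells does not help, because slowly dividing cells are still alive, and three experiments will simply reproduce the bias. Its size cannot be recovered from these two groups.

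To obtain a useful estimate, titrate tetracycline to the lowest dose that induces GFP-LC3A well, probably 1 μg/ml or less, and replenish it during the week. Grow cells carrying inducible GFP alone with and without that same dose. The change in divisions in the GFP-LC3A line, minus the change in the GFP line, then estimates the effect of LC3A.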